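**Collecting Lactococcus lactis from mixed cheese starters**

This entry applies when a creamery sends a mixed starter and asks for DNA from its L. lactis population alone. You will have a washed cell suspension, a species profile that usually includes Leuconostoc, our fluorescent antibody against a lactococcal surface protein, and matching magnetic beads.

1. Bind antibody, then beads. Wash away any serum, which inhibits trypsin.
2. Incubate in 0.25% trypsin-EDTA at 37 °C for 15 minutes. Other species can cling to lactococci despite specific labelling and washing, and digestion can free them while sparing fluorescence and capture.
3. Run the magnetic column, washing three times to clear freed cells, then elute off the magnet.
4. Compare with an undigested portion, because this antigen's tolerance is unproven. Shorten digestion if recovery falls.
5. Plate and sequence the eluate, since mixed clumps look positive by cytometry.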